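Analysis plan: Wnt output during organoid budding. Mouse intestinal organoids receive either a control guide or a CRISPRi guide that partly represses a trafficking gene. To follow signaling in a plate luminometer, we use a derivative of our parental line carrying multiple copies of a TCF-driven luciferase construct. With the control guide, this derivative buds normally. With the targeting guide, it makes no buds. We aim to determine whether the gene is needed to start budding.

We will first test both guides in parental and luciferase organoids side by side, scoring bud number and length by microscopy. A construct that healthy cells tolerate can push partly depleted cells past a threshold, making poor bud extension look like failure to start. Normal controls cannot exclude this.

The parental line will define the defect, with endogenous Axin2 RNA reporting Wnt activity. If the knockdown's effect differs between lines, we will treat the construct or its background as a modifier. We will trust luminescence only if severity matches under conditions that leave room for worsening.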